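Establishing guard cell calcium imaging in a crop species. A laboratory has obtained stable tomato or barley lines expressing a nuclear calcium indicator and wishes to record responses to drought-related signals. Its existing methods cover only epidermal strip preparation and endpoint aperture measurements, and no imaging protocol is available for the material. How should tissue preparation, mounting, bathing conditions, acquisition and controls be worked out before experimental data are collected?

Start from the existing strip method and confirm that mounted, illuminated stomata still close to 10 µM ABA. If peeling damages them, use leaf pieces, particularly in barley, where subsidiary cells must survive.

Secure tissue in glass-bottom dishes with silicone medical adhesive. Try 10 mM KCl, 50 µM CaCl₂ and 10 mM MES at pH 6.15, with two hours of recovery in light. Even 20 µM CaCl₂ can drive nuclear fluctuations in Arabidopsis guard cells. Crops may differ, so compare untreated recordings with and without it. If omission quiets nuclei and preserves responses, omit it during recording only.

Image every five seconds, lowering excitation until untreated baselines hold for 40 minutes. Check autofluorescence in untransformed tissue, and use shallow stacks if nuclei drift.

Next, test vehicle additions and a positive control, such as cold buffer or 10 mM CaCl₂. Pilot ABA in two independent lines, then fix the settings, response threshold and exclusion criteria before collecting data, counting plants as replicates.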